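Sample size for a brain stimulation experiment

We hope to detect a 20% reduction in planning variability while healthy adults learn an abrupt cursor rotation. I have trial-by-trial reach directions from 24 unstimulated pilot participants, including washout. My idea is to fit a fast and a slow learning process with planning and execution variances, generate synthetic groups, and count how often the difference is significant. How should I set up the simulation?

Settle the generator's noise structure first, because your effect is defined by it. Planning noise in the fast process seems to increase with that process's magnitude. A constant-variance fit can miss most of it and overestimate execution variance, so you would simulate 20% of the wrong quantity.

1. Fit each pilot participant by Kalman likelihood, with execution variance σ², slow planning variance s² and fast planning variance s² + κ²(m_f² + P_ff). Here m_f and P_ff are the fast state's predicted mean and variance.
2. Set κ = 0 and fit both constant execution variance and σ² + λ²(previous error)². The case for scaling is still thin, and AIC gaps may be small.
3. For a clearer verdict, subtract the noise-free trajectories and average residual lag-one autocovariance across people in sliding 21-trial windows. Do likewise for simulations of each candidate. Lingering planning noise pushes it up after rotation onset, whereas corrections of execution noise pull it down.
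4. Generate groups from the best-matching model. If that is scaling, reduce trial-averaged fast planning variance by 20% in one group. Refit every synthetic participant before testing, so that power reflects estimation error.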